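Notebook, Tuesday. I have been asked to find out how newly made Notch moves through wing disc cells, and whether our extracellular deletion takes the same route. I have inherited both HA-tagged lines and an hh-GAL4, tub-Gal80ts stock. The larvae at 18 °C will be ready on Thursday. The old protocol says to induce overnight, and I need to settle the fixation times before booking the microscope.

Overnight induction would fill every stage of the route at once. My instinct says two hours at 29 °C would show nothing, but it can already label single, well-separated posterior cells, which is exactly what I need. I will fix then, and after one, two and four hours back at 18 °C. I must hunt at high magnification through the full cell height, because the first signal should be perinuclear endoplasmic reticulum puncta. Calnexin will check that. The timing is only approximate, so I will pilot the wild type and adjust the pulse until positive cells stand apart.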